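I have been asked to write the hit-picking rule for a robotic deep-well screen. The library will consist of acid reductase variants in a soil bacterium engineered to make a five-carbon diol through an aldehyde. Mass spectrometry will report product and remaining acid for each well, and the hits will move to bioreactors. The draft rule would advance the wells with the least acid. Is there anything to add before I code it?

That rule could discard a winner. In Corynebacterium glutamicum, a slow reductase variant leaves acid in flasks yet makes more pentanediol than wild type in batch fermenters. If, as seems most likely, it gains by limiting toxic aldehyde, rewarding rapid acid consumption works against me.

I need duplicate bioreactor batches of wild type, weakly expressed wild type and a kinetically slow variant with normal small-scale titer. If both low-activity strains lead, I will try hits spanning several activities. If neither does, speed gets priority. Until then, residual acid disqualifies nothing.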